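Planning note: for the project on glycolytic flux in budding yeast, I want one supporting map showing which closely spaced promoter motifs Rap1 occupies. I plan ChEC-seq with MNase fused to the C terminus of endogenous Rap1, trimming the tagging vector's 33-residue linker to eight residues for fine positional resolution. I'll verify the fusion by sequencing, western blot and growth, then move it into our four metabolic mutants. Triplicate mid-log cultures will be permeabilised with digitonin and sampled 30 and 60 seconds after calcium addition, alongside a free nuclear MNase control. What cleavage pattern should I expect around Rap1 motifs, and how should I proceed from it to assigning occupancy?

The expected pattern follows from where the nuclease sits. Bound Rap1 protects its motif, while tethered MNase cuts accessible DNA within reach. A working fusion should therefore give a protected core with flanking cuts, possibly asymmetric, that strengthen between 30 and 60 seconds. Free MNase accounts for much of the accessibility and sequence bias, and short digestions limit background, so neither is the main concern.

The prediction does assume that MNase can reach the DNA. Rap1 binds through a central domain, and its C terminus lies more than 200 residues further on, at the end of a separate protein-interaction domain. Eight linker residues span at most about 3 nm, compared with roughly 12 nm for 33 fully extended. Flexibility within Rap1 might compensate, but if its C terminus is held away from the DNA, trimming could weaken or abolish local cutting. If that region is instead very mobile, trimming would add little resolution. Which applies cannot be settled from the domain arrangement alone.

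Sequencing, western blotting and growth would not reveal this failure, because an intact fusion can support Rap1's essential functions while cutting poorly. Triplicates would simply reproduce it. Occupied motifs could then look empty, and the problem would already have been built into four mutants.

The short linker thus carries a real risk of giving little cleavage above background, and should be tested before transfer. Compare the eight- and 33-residue fusions in the parental strain, alongside free MNase, at established Rap1 sites such as ribosomal protein promoters. Keep the original linker unless the short one gives robust, sharper flanking cuts. With the validated fusion, assign occupancy from reproducible early enrichment over free MNase around oriented motifs, reporting neighbours whose cleavage zones overlap as an occupied cluster with individual occupancy unresolved.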